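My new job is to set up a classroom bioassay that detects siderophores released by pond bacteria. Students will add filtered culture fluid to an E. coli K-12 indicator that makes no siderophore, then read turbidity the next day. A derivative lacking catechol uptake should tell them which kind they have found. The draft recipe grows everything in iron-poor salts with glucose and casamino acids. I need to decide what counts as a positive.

Before choosing a cutoff, I need a negative control that really lacks iron carriers. Commercial casamino acids may bring catechol-like ones with them. If so, the indicator could grow and its uptake mutant fail in wells containing no sample, which is exactly the pattern students would score as a discovery. The effect is known from staphylococci, and E. coli transporters may not recognize the material, so I will test it.

I will wash both strains and inoculate four sample-free media: the glucose-salts base, base with casamino acids, and each of those with about 20 µM FeCl₃. A supplement-dependent lead for the indicator that vanishes with iron would implicate the recipe. Restoring the transporter should then restore growth.

My preference is to drop the hydrolysate everywhere, including the pond cultures. If growth is weak even with iron, I will add the minimum of purified amino acids and recheck. Both strains must grow poorly alone and well with iron, and a known catechol must rescue only the indicator. Then students can score the blank-corrected OD gain over uninoculated culture medium.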